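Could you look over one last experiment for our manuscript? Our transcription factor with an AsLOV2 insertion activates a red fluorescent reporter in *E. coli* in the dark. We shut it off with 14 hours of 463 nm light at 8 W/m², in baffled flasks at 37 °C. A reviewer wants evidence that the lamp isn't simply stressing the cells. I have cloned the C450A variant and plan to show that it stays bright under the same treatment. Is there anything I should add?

Expect your C450A cultures to go dim too. The mutation blocks the flavin adduct, but prolonged blue light can still turn these hybrids off, and vigorous shaking does not guarantee protection. You deliver 8 W/m² × 50,400 s, or roughly 400 kJ/m², above the approximately 350 kJ/m² that can suffice. Your reviewer could mistake that real switching for toxicity.

Base your answer on the transcription factor with no insert. Grow that strain, both hybrids and a strain lacking the factor, each lit and dark at 37 °C. Add a dark 41 °C set to compare with heat inactivation, and put a probe in an illuminated flask, since slight warming can also lower output.

Normalize fluorescence to density and divide each 37 °C dark value by its treated counterpart. If the insert-free strain stays bright while the hybrids approach background, general stress is an unlikely explanation.

The minimum switching dose is unknown and may depend on the construct. Try 1, 4 and 14 hours of light, harvesting together, and call C450A insensitive only if it withstands all 14.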